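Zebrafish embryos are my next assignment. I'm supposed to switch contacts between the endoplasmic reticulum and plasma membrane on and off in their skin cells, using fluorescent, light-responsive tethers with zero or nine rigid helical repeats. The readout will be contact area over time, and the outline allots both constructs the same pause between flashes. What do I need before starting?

Longer rigid spacers slow contact disassembly and leave more behind in U2OS cells. I can't assume fish match, but if so, one pause could leave the longer tether still holding contacts.

I'll record starting membrane brightness, flash both identically, and follow at least five of the slower half-times under non-activating light. Exponential fits with free plateaus will give half-times and the fraction of induced area remaining. I'll compare these overall and at matched brightness. Agreement means one pause, and agreement only after matching means controlling expression. Otherwise, I'll calibrate each separately.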